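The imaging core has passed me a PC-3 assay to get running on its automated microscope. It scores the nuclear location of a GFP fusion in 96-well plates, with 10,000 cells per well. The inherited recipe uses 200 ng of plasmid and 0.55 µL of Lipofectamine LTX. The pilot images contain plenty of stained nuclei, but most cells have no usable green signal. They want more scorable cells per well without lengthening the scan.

Two hundred nanograms sounds small, but I should think per cell. It equals 1 µg per 50,000 cells, which can be about ten times more than PC-3 needs. These cells admit plasmid easily and mount an interferon response to it, which probably holds expression down. Smaller wells and a camera do not change that. Adding DNA to rescue the dark cells could leave me with more of them.

The 24-well starting point is 0.1 µg with 2.75 µL of LTX per 50,000 cells. Dividing by five gives 20 ng with 0.55 µL, so the lipid is already right and only the DNA should move.

1. I will lay out 200, 100, 50, 20 and 10 ng in triplicate interior wells, on one plate for each time point.
2. Each well gets 0.55 µL of LTX. I need a separate master mix for each dose, because diluting finished complexes would dilute the lipid too.
3. I will not equalize the DNA with empty vector. Its effect here is untested, but the cells would still see foreign DNA.
4. Lipid-only wells will define background, and I will keep exposure and threshold fixed.
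5. At 24 and 48 hours, I will extract the live cell count, positive fraction and GFP intensity. Scorable cells equal live cells multiplied by the fraction bright enough to analyze.
6. I will select the lowest dose at which that number is on its plateau, then test whether keeping serum present adds anything.
7. I will save supernatants, including those from lipid alone, for an interferon lambda ELISA. Downstream antiviral genes would tell me little, as they tend to stay on at low doses.

The evidence covers only one reporter and reagent in this line, and my conversion between formats is approximate, so 20 ng is a candidate until the plate confirms it. I also cannot credit any gain solely to reduced sensing, because the composition of the complexes changes too.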